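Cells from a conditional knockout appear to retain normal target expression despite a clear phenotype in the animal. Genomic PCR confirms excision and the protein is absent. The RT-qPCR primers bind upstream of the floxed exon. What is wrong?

Most likely nothing is wrong with the knockout. Excising an exon usually leaves the promoter intact, so the gene still makes a shortened transcript that your upstream primers detect. If that RNA escapes nonsense-mediated decay, its level can look entirely normal even though the protein is gone.

To confirm this with your existing cDNA:

- Repeat the qPCR with at least one primer inside the floxed exon, ideally pairing it with one in a neighbouring exon for a product of 70 to 150 bp. The signal should fall sharply against Cre-negative cells. Include a no-RT control.
- Run endpoint RT-PCR with primers in the exons flanking the deletion. Expect a shorter band, and sequence it to see whether the reading frame is preserved.

If the deletion is in frame, or translation could restart downstream, check where your antibody binds. An epitope in the missing region would hide a truncated protein, so blot with an antibody against a retained region before calling the allele a null.

A little residual signal with the new primers usually comes from unrecombined or contaminating cells, and sorting the targeted population should reduce it. For publication, show the exon-specific qPCR alongside your genomic PCR and protein data.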